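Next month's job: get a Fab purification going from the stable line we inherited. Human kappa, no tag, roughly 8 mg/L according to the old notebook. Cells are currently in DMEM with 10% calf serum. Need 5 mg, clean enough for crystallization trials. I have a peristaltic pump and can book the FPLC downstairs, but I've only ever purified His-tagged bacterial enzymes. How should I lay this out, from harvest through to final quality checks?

I'd use Protein L followed by SEC, starting with 2 L to cover losses.

1. Bank cells, confirm titer, and test binding on 10 mL. Protein L misses kappa II, which needs CH1 resin.
2. Collect in serum-free medium if cells tolerate it, since bovine IgG and kappa chains can carry through Protein L. Spin at 4,000 g for 20 minutes and filter (0.22 µm).
3. Pump through a 5 mL column at 2 mL/min overnight, cold, saving the flowthrough.
4. Wash with 20 column volumes of PBS. Elute with 0.1 M glycine, pH 2.7, into one-tenth volume of 1 M Tris, pH 8.5.
5. Run Superdex 75 or 200 in 20 mM HEPES, 150 mM NaCl, pH 7.4, then concentrate to 10 mg/mL.
6. Check reduced and nonreduced gels, intact mass and antigen binding.

Light chain dimers, human or bovine, masquerade as Fab, even on SEC. If present, remove them using CH1 resin or cation exchange. Leave IgG removal to SEC, because Protein G can bind Fab too.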